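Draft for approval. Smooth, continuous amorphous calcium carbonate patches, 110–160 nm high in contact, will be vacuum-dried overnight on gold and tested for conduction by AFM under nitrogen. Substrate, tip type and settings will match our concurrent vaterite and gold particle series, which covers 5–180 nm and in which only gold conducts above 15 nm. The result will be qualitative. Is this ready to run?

Comments. Probing a thin object on a conductor raises the question of whether the current really belongs to the object. Poorly understood leakage can give insulators a slope at up to roughly 20 nm. Labs disagree on its reach, so each must check its own.

It misleads only at heights where insulators also pass current. Your particle series puts that boundary at 15 nm, and the patches stand at least seven times higher. Go ahead as drafted.

1. Locate the patches in non-contact mode.
2. Record sweeps and contact heights, lifting the tip between points.
3. Fit the slopes near zero bias.
4. Report slopes clearly above the noise as conduction through the patches.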